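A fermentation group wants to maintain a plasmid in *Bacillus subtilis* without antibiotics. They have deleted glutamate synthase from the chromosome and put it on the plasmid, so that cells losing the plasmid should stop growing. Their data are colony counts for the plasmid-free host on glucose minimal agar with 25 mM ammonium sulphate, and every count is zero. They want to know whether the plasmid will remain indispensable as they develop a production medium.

The answer depends on whether the host can evolve another route to glutamate, so consider how a colony arises. At ammonium concentration S, roughly:

Expected colonies = N(S) × f × P(S).

Here N is the number of cells, including any produced on the plate, f is the fraction carrying suitable mutations, and P is the chance that such a cell forms a visible colony in time.

It is tempting to read zero colonies as a tiny f. However, standard agar suits the efficient native pathway. A substitute, such as aspartase running backwards after loss of its repressor AnsR, needs several times more ammonium. P can therefore be almost zero with mutants already present, and plating more cells achieves little. Raising S raises P. It may also raise N through slight parental growth, although that contribution is only inferred.

The procedure follows from this.

1. Compare four glucose agars: the standard one, one with ammonium sulphate raised to 134 mM, one with 74 mM urea added, and one with both changes. This comparison matters most.
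2. Spread about 10⁷ washed cells per plate and keep them at 37°C for at least eight days. If none grow, raise ammonium within wild-type tolerance before scaling up.
3. Pick early and late colonies and sequence them, checking depth for amplifications. Add glucose to rich stock media, since any fumarase mutants will struggle on plain LB.
4. Rebuild the mutations separately and together, and measure growth rates beside the wild type over 0–300 mM ammonium. Growth of a finished strain on standard medium does not show that this medium could have selected it.
5. Repeat the productive selection with aspartase deleted. Losing the colonies shows that they depend on that route.

The existing zeros apply only to 25 mM ammonium sulphate. In an ammonium-rich production medium, the plasmid could become dispensable.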